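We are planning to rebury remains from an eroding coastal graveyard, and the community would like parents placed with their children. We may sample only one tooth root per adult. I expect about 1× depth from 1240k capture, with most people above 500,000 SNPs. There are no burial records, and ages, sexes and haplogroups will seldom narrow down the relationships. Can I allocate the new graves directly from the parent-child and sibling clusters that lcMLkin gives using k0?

You could end up separating a parent and child whom you had recorded as siblings. In data of this quality, lcMLkin now and then makes that assignment, even above 500,000 SNPs and in an otherwise correct plot.

Before allocating graves, examine where each pair shares DNA. Run GLIMPSE individually on everyone reaching that SNP count, follow with ancIBD across all pairs, and graph how many segments exceed 12 cM against their combined length. Parent and child share almost all the autosomes in about one piece per chromosome. Siblings share around three quarters, broken into more pieces.

For ambiguous pairs, use BREADR to view mismatch in 1 Mb windows against trusted examples of each relationship at comparable coverage. Siblings shift between levels, whereas parent and child stay near their average. Teeth yielding fewer SNPs must rely on this view alone, and I would not count on a clear answer.

Provisionally favour the two checks when both oppose k0, then test the fit with other relatives. Allocate graves from the consistent links, and present the remaining pairs to the community as immediate family of undetermined relationship.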